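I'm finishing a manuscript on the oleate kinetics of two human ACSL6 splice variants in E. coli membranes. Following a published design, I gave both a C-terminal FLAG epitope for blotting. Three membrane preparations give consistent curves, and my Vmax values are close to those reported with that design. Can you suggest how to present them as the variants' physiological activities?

Hold that claim, because you and the published work may share an artifact. ACSL6 with a small C-terminal addition can remain measurable yet be around ten times slower per molecule than its N-terminally tagged equivalent.

Remake both variants with native C-termini, each with and without an N-terminal His tag. Assay separately expressed preparations alongside your FLAG versions, subtract vector background, and normalize with the same ACSL6 antibody. Report untagged kinetics if the constructs disagree. Results elsewhere are mixed and FLAG may behave differently, so measure the effect instead of rescaling.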